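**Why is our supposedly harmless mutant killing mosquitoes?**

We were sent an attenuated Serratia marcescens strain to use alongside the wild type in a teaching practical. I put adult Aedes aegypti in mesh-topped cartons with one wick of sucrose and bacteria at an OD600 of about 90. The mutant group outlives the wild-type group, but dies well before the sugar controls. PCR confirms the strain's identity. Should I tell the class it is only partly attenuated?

Not yet, because only your controls have a clean drink. Going without one can cost an attenuated strain's hosts upwards of a week, against a few days for wild-type hosts, making the strains look more alike.

Set up all three groups again with sterile water always available on a second, well-separated wick. Keep matching one-wick cartons, since this effect hasn't been widely checked. Compare each group's median survival with and without water, and plate some guts to verify infection in both arrangements. Judge attenuation from the watered cartons, and show the class both results.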